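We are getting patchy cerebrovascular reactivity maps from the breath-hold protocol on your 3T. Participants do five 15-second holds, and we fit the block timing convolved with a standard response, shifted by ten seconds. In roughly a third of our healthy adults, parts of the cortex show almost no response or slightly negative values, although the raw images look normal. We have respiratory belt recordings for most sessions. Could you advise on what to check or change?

I would suspect the fixed ten-second shift first. Response timing varies by several seconds between people and regions, and a mistimed model can make a healthy response look absent or negative. Check also that you need the full shift, since the standard response already adds five to six seconds.

Plot the mean grey matter signal, the signal from a bad patch, your model and the belt trace together for a few affected people. If the patches show five clear but displaced responses, timing is the problem. Find each person's best overall shift, then fit voxelwise lags within about eight seconds either side, in steps of 0.5 seconds or less. Rapidtide or phys2cvr can do this. Distrust voxels whose lag hits the search limit, and allow for the search when thresholding.

If responses are missing or uneven across the whole brain, check performance. The belt should be flat during each hold, so use it to get the real onsets and durations, model failed holds separately, and require at least three good ones. Without a belt trace, the grey matter or cerebellar signal makes a useful regressor, though it gives only relative reactivity.

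Sharp spikes or rims at the brain's edge suggest motion, often from the recovery gasp. Fit motion parameters together with the lagged regressor, because removing them beforehand can strip out the response. Avoid global signal regression, and keep the high-pass cutoff period at least twice the cycle length. Patches that stay flat in orbitofrontal or inferior temporal cortex probably reflect dropout and should be masked.

For future sessions, practise beforehand, pace the breathing, hold after a normal exhalation and allow 30 to 45 seconds of recovery. Record end-tidal CO2 by nasal cannula, with a small exhalation ending each hold, so you can report percent change per mmHg. If maps remain unreliable, controlled CO2 delivery is the fallback. A reproducible deficit confined to one arterial territory should go through incidental findings review.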